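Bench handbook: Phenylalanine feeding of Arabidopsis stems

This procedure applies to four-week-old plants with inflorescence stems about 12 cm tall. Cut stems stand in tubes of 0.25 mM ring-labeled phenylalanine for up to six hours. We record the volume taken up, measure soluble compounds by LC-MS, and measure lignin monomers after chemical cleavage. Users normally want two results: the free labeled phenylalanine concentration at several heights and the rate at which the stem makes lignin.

Plan for twenty to thirty times less free label above the first 2 cm. The lignifying base probably captures phenylalanine from the xylem before it can travel farther.

1. Cut under water, retain the cauline leaves, and feed in Murashige and Skoog medium. This keeps air out of the xylem and sustains uptake. Rinse harvested pieces so that surface label is not counted.

2. Pilot consecutive 2 cm segments, measuring labeled and unlabeled pools. Neither fast uptake nor uniform native pools demonstrates even labeling. Assay leaves, flowers and siliques separately, because the stem may not predict them.

3. Center upper-stem standards on the basal labeled concentration divided by 20. A base at 50 nmol/g suggests 2.5, with standards spanning roughly 0.2–100. Adjust with a pilot extract, and cover unlabeled phenylalanine at tens of nmol/g.

4. Treat uptake rate × time × feed concentration only as a ceiling. Subtracting assumed consumption can overpredict upper free label a hundredfold, because feeding appears to stimulate consumption and much label has unknown destinations.

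5. Pool about ten basal 2 cm segments per flux replicate. Grinding whole stems dilutes the signal and mixes differently labeled tissues.

6. Harvest at several times and fit the slope of labeled lignin against time. Scale by your own ratio of total lignin to released monomers, since cleavage frees only some subunits.

7. Follow both pool size and enrichment, which is labeled/(labeled + unlabeled). Enrichment can level off while a pool is still growing.

8. Compare feed concentrations before describing a flux as native. Doses around 1 mM may increase lignification and alter monomer proportions.

The expected decline rests on narrow evidence, and its cause is inferred. Repeat step 2 whenever you change the precursor, dose, duration, plant age or genotype.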